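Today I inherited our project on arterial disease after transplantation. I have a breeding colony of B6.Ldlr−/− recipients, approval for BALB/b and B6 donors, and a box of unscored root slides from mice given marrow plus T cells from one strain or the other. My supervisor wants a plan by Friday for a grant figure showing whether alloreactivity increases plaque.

A quick graph of those slides could wrongly suggest that alloreactivity protects arteries. I would be comparing macrophages from a resistant strain with macrophages from a susceptible one. That background can apparently matter more than the immune response, so the BALB/b bar might be lower even if its T cells enlarged the plaques.

I need a baseline with identical donor genes and little alloreactivity, which BALB/b marrow alone provides. My central panel will set it beside BALB/b marrow plus T cells in a fresh cohort. Alongside, I will transplant B6 marrow with and without T cells, purely to see whether mismatch is required. I will subtract each marrow-only mean from its partner and test whether the BALB/b increase exceeds the B6 one.

I will budget about fifteen mice per group. Since results elsewhere are mixed, I must check the direction and variability in our own pilot first. I also want whole aortas, aortic T-cell counts and cholesterol fractions, because higher VLDL could enlarge lesions without any direct attack on the vessel.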